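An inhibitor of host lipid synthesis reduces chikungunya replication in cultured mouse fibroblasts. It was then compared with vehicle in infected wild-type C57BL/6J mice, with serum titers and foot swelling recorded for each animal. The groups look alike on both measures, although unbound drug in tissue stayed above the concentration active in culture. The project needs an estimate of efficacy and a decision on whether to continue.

Estimate efficacy directly from the treated and vehicle groups, and stop this regimen if the estimate rules out a worthwhile benefit. The justification follows from what produces each titer.

Write an untreated animal's log10 titer as B + e, where B is the mean for that strain and e is individual variation. A treated animal has B − D + e, where D is the reduction the drug achieves in that host. Subtracting the group means cancels B and estimates D.

D depends on both exposure and the host machinery that the drug needs. As a simple model, write D = E × P, where E is the effect at this exposure in an intact mouse and P is the fraction of that effect the test strain can support. In mice without interferon receptors, P can approach zero for a host-directed drug, even one whose known target seems unrelated to interferon. A null result then cannot distinguish a small E from a small P, and you would need to compare primary cells from deficient and wild-type mice.

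These animals were wild-type C57BL/6J, with working interferon receptors. P is therefore 1, and the ordinary subtraction estimates E. Proceed as follows.

1. Take the smallest worthwhile reduction and the primary sampling day from the protocol.
2. Convert each animal's titer on that day to log10, checking that vehicle titers lie far enough above the detection limit to reveal inhibition.
3. Calculate D as the vehicle mean minus the treated mean.
4. Calculate its standard error as SE = √(s₁²/n₁ + s₂²/n₂), using each group's standard deviation and size. The 95% interval is D ± t × SE, with Welch's degrees of freedom.
5. Analyze swelling with a model that accounts for repeated measurements.

If the intervals exclude useful benefit, accept the negative result. If they include both zero and useful benefit, the experiment was too imprecise to decide.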